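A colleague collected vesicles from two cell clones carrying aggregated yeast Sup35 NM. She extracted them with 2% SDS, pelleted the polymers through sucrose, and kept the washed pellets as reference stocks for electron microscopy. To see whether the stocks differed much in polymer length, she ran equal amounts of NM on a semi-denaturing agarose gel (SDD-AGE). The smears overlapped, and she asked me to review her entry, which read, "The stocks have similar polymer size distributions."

Her entry is sound. Overlapping SDD-AGE smears become misleading when they are taken to describe everything inside intact vesicles. SDS takes sensitive assemblies apart, and agarose separates small oligomers poorly, so vesicles with quite different cargo can give the same picture. That situation calls for mild glutaraldehyde cross-linking ahead of any detergent.

Her stocks, however, are washed pellets from an SDS extraction. Sensitive assemblies have already dissolved, and small species were discarded with the supernatant. The material she wants to describe consists of long SDS-resistant polymers, which is just what SDD-AGE compares well. Cross-linking followed by an acrylamide gel would leave them unresolved near the wells.

I would therefore finish with the ordinary checks. The lanes should come from the same gel, the transfer should be even, and the exposure should be unsaturated. She can then plot signal against migration distance and file the profiles with her entry. With those in order, she can take both stocks to the microscope as having no major length difference at this gel's resolution.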